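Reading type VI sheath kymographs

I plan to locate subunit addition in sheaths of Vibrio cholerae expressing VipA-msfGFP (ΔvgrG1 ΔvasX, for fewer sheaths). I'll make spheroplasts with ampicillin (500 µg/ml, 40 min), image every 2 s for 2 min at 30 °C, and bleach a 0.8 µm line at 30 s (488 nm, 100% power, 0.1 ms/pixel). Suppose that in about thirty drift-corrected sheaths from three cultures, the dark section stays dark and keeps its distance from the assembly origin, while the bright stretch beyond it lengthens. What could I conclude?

The bleached section marks subunits already built into the sheath. If new subunits entered at the assembly origin, they would push that mark away from it. If they were inserted all along the polymer, the mark would move, widen or regain fluorescence, and rapid exchange with soluble VipA would also fill it in. You see a lasting mark at a fixed distance from the origin, with all the added length beyond it.

Could the pulse have damaged the sheath and produced this pattern? Damage would be expected to stall growth, break the sheath or trigger its collapse, whereas these sheaths keep elongating after a brief, local exposure. To mislead you, the pulse would have to stop addition at the origin and start it at the opposite end, consistently in about thirty sheaths from three cultures. That is not a credible effect of bleaching. The first 30 s of each recording also give you a growth rate for comparison, should you want to report speeds.

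You can conclude that, in these spheroplasts, the sheath grows by adding subunits at its distal end, away from the assembly origin where the baseplate sits. Subunits already incorporated stay in place and do not detectably exchange with the soluble pool during the remaining 90 s or so of imaging.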